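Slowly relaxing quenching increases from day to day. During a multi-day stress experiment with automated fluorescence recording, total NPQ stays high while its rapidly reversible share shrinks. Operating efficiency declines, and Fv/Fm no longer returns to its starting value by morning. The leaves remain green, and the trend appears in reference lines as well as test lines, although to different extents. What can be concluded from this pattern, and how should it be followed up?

The plants are shifting from rapidly reversible protection to sustained quenching, with incomplete overnight recovery. That could reflect PSII damage, sustained protective dissipation, or both, and green leaves exclude neither. Its presence in reference lines suggests a shared response, possibly including stress from the measurements themselves. In cold, bright light, pulsing more often than hourly can inhibit plants, though the threshold is uncertain.

First compare frequently recorded plants with identically stressed ones measured only at the start and end. If those fare better, reduce the pulses and dark periods before ranking lines. Try readings at least an hour apart, with about two minutes of darkness, and check again.

Then follow recovery for 24 to 48 hours in dim, unstressed conditions, inspecting raw Fo and Fm. Rising Fo suggests damage, while both falling suggests sustained dissipation. Recovery blocked by lincomycin indicates PSII repair, whereas recovery that continues and tracks zeaxanthin loss supports protection.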